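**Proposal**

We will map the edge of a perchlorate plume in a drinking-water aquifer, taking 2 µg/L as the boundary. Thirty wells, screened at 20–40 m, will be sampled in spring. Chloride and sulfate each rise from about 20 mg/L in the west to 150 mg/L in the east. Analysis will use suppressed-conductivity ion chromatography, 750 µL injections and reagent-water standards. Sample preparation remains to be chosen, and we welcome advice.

**Review**

The samples carry a variable background that the standards do not share. Such backgrounds can mute a response, so that the dirtiest samples appear to hold the least target. Parasite surveys in cats face this when faecal substances inhibit PCR and infections go uncounted.

Your equivalent is the major anions, whose peak can tail beneath perchlorate and distort it. Untreated eastern samples would probably read lowest relative to the truth, drawing the boundary too far in.

Even modest drinking-water salinity can depress perchlorate near 1 µg/L by 30–50%. Large injections and low concentrations aggravate this, so a well reading just below your boundary may lie inside it. The effect is not consistent across laboratories, so first spike perchlorate-free water of both compositions at 2 µg/L. If recovery falls below 85%, use barium/silver/hydrogen cartridges. Rinse with 15 mL of water, load at no more than 2 mL/min, and discard the first 6 mL. Add calcium chloride where calcium is low or unknown, since the barium resin needs it. Process blanks and low spikes too, and verify 85–115% recovery before mapping.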